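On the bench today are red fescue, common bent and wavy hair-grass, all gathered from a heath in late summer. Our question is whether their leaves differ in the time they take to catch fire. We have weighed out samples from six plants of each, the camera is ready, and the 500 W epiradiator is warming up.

You may be tempted to sprinkle the blades onto the disc. Such fine leaves can light the moment they touch it, however, and repeating a near-zero reading will not separate three species.

We will give them less heat by placing them on wire mesh fixed 1 cm higher, at 370–400 °C measured without a sample. That should stretch the wait to around 1–4 seconds. Treat this as a lightly tested starting point. Before comparing species, adjust the gap until the quickest sample takes clearly longer than loading and the slowest still produces a flame. Then leave it alone.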